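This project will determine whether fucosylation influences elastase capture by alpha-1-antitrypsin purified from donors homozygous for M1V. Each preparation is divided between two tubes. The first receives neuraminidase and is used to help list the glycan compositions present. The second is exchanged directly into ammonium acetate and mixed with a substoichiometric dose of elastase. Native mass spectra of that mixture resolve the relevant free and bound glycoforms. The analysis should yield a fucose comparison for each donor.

**Basis of the analysis.** Glycosidase treatment can mislead when binding is measured on the digested protein. Desialylated M1V keeps its core fucose but loses the associated advantage in elastase capture. Here, all binding intensities come from the second tube, which never receives neuraminidase. We will therefore interpret them directly, with no correction or extra digestion control.

**Peak selection.** We will pair glycoforms with matching branching and sialylation that differ by one fucose (146 Da). The composition list will help distinguish two fucoses (292 Da) from one sialic acid (291 Da). Peaks overlapped by adducts will be excluded.

**Calculation.** For each glycoform, R will be complex intensity divided by free inhibitor intensity. The outcome will be F = R(monofucosylated)/R(non-fucosylated), estimated from at least three independent incubations per donor at a fixed elastase dose.

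**Interpretation.** An uncertainty interval wholly above one will indicate that the fucosylated form is favored in the protein as purified. We will report F as a relative intensity measure and will not convert it to a binding constant.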